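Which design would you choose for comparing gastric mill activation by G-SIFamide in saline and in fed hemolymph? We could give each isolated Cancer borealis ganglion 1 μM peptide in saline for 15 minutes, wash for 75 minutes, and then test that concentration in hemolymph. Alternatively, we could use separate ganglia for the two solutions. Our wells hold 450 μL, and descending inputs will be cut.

Pairing means delivering a stimulus twice, and a first encounter often blunts the next. With this peptide, that happens after 1 μM in hemolymph or 10 μM in saline. Either leaves gastric mill activation depressed for hours, even as the pyloric rhythm goes on responding. Such carryover would make you underestimate the contribution of hemolymph.

It depends, however, on the opening treatment being one that desensitizes. Yours is 1 μM in saline, which causes no detectable desensitization, and your hemolymph application comes last.

Use the paired design, which saves animals and controls for differences between ganglia. After the wash, give hemolymph alone for 15 minutes, then the same hemolymph with fresh peptide for 15. Compare the two peptide responses within each ganglion, identifying the rhythm by inferior cardiac neuron bursts of one second or longer.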